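Preparing a sample can dislodge the very thing to be measured. I've just read two examples. Liquid nitrogen poured straight onto a feeding aphid tends to knock it off the leaf and pull out its mouthparts, which were supposed to mark the cell it was drinking from.

Likewise, large doses of ionic liquid can push aside a thin carbon coating. Someone measuring how droplets wet carbon may really be measuring the support beneath, although the coating was complete beforehand. In both, the attachment holds only until the procedure tests it.

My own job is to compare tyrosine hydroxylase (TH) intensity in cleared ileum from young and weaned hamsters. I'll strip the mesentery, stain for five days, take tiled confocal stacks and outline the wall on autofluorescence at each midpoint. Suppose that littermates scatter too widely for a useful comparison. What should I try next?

I too am stressing a layered sample and trusting it to hold. My carbon coating is the outer muscle, and the myenteric plexus leaves with it as the mouthparts leave with the aphid. In mouse pups this lowers total signal while barely showing in micrographs. In hamsters it's a suspicion.

Before adding animals, I'll reconstruct whole coded segments as 3D surfaces, search all round for bare submucosa, and remeasure only where both myenteric and submucosal plexuses are complete. With TH showing, I'll also trim incoming mesenteric bundles, a separate source of excess brightness that my outline could retain. If these explain the scatter, trimming should narrow it.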